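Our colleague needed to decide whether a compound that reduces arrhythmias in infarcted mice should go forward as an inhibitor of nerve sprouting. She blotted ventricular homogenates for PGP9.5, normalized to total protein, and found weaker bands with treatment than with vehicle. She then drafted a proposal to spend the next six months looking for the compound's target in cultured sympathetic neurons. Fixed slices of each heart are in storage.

The proposal is premature, because the compound may simply have lowered PGP9.5 (UCHL1) in muscle. Cardiomyocytes account for its increase after infarction and, on limited mouse evidence, for around three quarters of it in health. Homogenates therefore cannot measure innervation. She should stain the stored slices for PGP9.5 and troponin T, then measure fiber area outside myocytes per myocardial area in matched regions, confirming with tyrosine hydroxylase. The sprouting project is justified only if treated hearts have fewer fibers, after allowing for myocyte size.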